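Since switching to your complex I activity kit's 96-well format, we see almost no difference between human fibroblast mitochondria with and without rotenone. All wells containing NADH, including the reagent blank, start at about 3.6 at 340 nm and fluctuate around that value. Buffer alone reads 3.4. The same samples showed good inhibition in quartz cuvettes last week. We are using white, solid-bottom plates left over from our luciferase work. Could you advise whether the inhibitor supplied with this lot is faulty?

The white plates are almost certainly the problem, and these results give no reason to suspect the inhibitor. Absorbance is measured by passing light through the well, which a solid white bottom blocks. Your buffer reading of 3.4 shows that almost no light reaches the detector, so NADH oxidation is lost in the noise with or without rotenone.

Please switch to clear, flat-bottom plates, ideally UV-transparent ones. Most ordinary clear polystyrene plates also work at 340 nm, with a somewhat higher background. Before using more sample, read one well of buffer and one with NADH. Buffer should be around 0.05 to 0.2, and 100 µM NADH in 200 µL should add roughly 0.35. If buffer still reads high, remove any lid or seal and check the reader's plate definition and wavelength.

Then run a fresh aliquot of mitochondria with and without rotenone in triplicate, matching the solvent and including a reagent blank. Freeze and thaw the sample as you did for the cuvettes so that NADH can reach the enzyme. Prewarm the plate, start the reactions with a multichannel pipette, avoid bubbles, and read every 20 to 30 seconds for about 10 minutes. Subtract the rotenone slope from the uninhibited slope over the linear portion. The light path is only about 0.55 to 0.6 cm at 200 µL, so correct for this when comparing with your cuvette rates. Fibroblasts also have substantial rotenone-insensitive activity, so expect inhibition similar to last week's rather than a flat trace.

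If you have no clear plates to hand, your quartz cuvettes will work in the meantime. The white plate readings cannot be rescued, so those samples will need repeating.

Should inhibition still be poor in a clear plate, compare the supplied inhibitor with last week's rotenone on the same sample. If only the earlier stock works, send us the lot number and raw traces so that we can investigate.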